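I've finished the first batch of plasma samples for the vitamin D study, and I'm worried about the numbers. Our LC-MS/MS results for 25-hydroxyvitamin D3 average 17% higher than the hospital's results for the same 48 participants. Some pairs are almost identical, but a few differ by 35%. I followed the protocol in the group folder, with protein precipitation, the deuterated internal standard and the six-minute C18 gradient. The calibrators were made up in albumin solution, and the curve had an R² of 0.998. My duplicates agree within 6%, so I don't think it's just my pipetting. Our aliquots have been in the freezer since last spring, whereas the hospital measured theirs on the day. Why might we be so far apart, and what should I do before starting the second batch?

The likeliest explanation is a difference between the two methods, and the hospital's values aren't necessarily the right ones. Ask which assay they used. Many hospitals use immunoassays, whose response varies with binding protein levels and other metabolites, and both your average gap and the scatter are plausible in that comparison. They also usually report D2 plus D3, although that would tend to make their results higher.

On your side, I'd first suspect 3-epi-25-hydroxyvitamin D3. It has the same mass and transitions, usually coelutes on a short C18 gradient, and is barely seen by most immunoassays. It varies between people, so it could explain some of the worst pairs, but it typically adds only around 5% in adults and much more in infants. A pentafluorophenyl column with a methanol gradient will separate it.

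Calibration could supply the rest. An R² of 0.998 and good duplicates can't reveal a wrong stock concentration or different recovery from albumin and plasma. Check the stock against a certified solution, and let the internal standard equilibrate with the plasma for 15 to 30 minutes before precipitation. Storage is unlikely to be responsible, because this analyte is very stable frozen, unless poorly sealed tubes have lost water.

Before batch two, run NIST SRM 972a, which includes a level high in the epimer, or DEQAS samples with reference values. A similar positive bias at every level points to calibration, so remake the calibrators or use commercial serum-based ones. Excess mainly in the epimer-rich level points to the column. Then rerun about ten participants on the pentafluorophenyl column, including the best and worst pairs, and plot percentage difference against concentration for all 48.

If the reference materials come within about 5% and the epimer is small, trust your results and carry on. If doubt remains, send those ten to a lab with a standardized LC-MS/MS method. Should you change anything, rerun batch one rather than applying a correction factor.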